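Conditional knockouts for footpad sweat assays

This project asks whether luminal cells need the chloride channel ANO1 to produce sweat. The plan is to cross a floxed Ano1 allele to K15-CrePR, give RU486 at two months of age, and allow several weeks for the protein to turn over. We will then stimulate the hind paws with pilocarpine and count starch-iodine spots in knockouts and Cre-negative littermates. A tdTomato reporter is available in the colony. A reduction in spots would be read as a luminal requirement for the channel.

That reading depends on where Cre acts. When induced in adults, K15-CrePR recombines in both the luminal and myoepithelial cells of the mouse sweat coil, even after just two days of dosing. A sweating defect could then arise in either layer, and Cre-negative littermates cannot tell you which.

1. Cross in tdTomato and run a pilot before breeding the assay cohort. Spot counts carry no information about which cells recombined.
2. Try RU486 at postnatal days 5–9, at your intended dose. This window is said to give purely luminal labeling with LacZ, but findings vary from lab to lab, so it needs testing in our colony.
3. Keep Cre-positive, vehicle-treated mice in separate cages. They expose recombination that occurs without the drug, and separate housing prevents accidental exposure.
4. On day 22, stain for K8 together with p63 or smooth muscle actin. Count red cells among the K8-positive luminal cells and among the myoepithelial cells, because a brightly labeled coil can contain both.
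5. Require good luminal labeling, with close to none in myoepithelium or controls. Anything else fails, since it means that recombination is too sparse or in the wrong place.
6. After a failure with unlabeled controls, retest at another dose or move to another luminal driver. Labeled controls point to leak, so change the reporter or driver and retest. Remember that a quieter reporter will not stop leaky deletion of Ano1 itself.
7. After a pass, give no more RU486. Raise vehicle controls to assay age and stain both groups then, as nobody has established that the restriction persists.
8. Confirm loss of the channel by layer, because floxed alleles and reporters can recombine at different rates. Also examine gland structure, since early deletion could affect development.

Postpone the sweat assays until a protocol passes, and use that protocol for the knockout cohort.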